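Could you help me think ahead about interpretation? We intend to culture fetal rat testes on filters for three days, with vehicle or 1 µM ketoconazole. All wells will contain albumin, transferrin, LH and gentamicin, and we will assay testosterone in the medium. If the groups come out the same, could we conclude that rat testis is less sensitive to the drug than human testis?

Your wells would all contain something that pushes the readout in the opposite direction from the drug. Wherever an inhibitor leaves some capacity intact, a strong stimulus may draw on that remainder and close the gap between groups.

In human fetal testis explants, hCG can hide suppression by ketoconazole, probably in this way, although not every lab finds the same. That model is therefore best run with hCG confined to its own arm, and even second-trimester tissue makes enough testosterone without it. LH acts on the same receptor, so I would suspect masking in your cultures, without assuming it. Equal values couldn't establish a species difference, because you might be crediting the rat with an effect of your medium.

Leave LH out of the main comparison, and use a separate stimulated arm to show responsiveness. In the pilot, run vehicle and ketoconazole both with and without LH, balancing litters across the four groups, and check that unstimulated controls are comfortably measurable. Suppression that appears only without LH would point to masking. If neither pair shows it, run an LH-free dose series, with histology, before calling the rat less sensitive.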